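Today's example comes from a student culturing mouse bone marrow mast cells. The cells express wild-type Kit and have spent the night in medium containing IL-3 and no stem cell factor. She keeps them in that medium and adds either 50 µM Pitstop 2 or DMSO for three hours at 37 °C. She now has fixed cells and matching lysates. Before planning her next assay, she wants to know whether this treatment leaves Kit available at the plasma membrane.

What happens to Kit during a clathrin block depends on whether the receptor is active. Constitutively active Kit is continually drawn into the cell. Close its clathrin route and it appears to take a filipin-sensitive raft route, which leads to visible loss of mature receptor within about three hours. For that receptor, you would add 50 µM Pitstop 2 and 1 µg/mL filipin together and confirm that the mature band survives. Evidence for this rescue is thin and results differ between laboratories, so you would test it against vehicle and each drug alone.

Now look at her cultures. The Kit is wild-type, and it has no ligand. It already stays at the surface, so there is no activity-driven uptake to divert. Her ordinary comparison of one drug with vehicle is the right one, and filipin would disturb membrane cholesterol for no benefit.

She can therefore carry on as planned. First, she permeabilises the fixed cells and stains for Kit. Second, she images both groups with identical settings and looks for staining along the cell outline. Third, she blots the lysates, separating mature Kit at about 160 kDa from the immature form at about 145 kDa. Fourth, as in any quantitative blot, she divides the mature signal by a loading control, such as PI3K p85, and compares treated cells with vehicle.

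If both groups have a stained outline and similar amounts of mature Kit, she can take that at face value and proceed to her next assay. She should describe the receptor as remaining at the surface, since it needed no drug to put it there. She would have reason to revisit the design if she switched to an activating mutant or began adding ligand.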